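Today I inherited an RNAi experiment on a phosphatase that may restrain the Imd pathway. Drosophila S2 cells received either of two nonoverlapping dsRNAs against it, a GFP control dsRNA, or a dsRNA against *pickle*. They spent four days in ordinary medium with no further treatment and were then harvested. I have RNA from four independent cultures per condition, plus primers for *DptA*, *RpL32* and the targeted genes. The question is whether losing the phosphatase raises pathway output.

I will go ahead with *DptA* as the readout and analyze it in the usual way.

The time to distrust Diptericins is after a strong infection, such as six hours after injecting flies with a heavy dose of *Providencia rettgeri*. There they can miss the loss of a negative regulator entirely, possibly because they are already fully induced, and *Attacin D* is the better choice. Depending on the stimulus, Toll can also feed into a transcript and conceal a repressor that acts only on Relish-driven transcription.

My cells sat in ordinary medium and were never challenged. Nothing was added to push Diptericin toward full induction or to activate Toll, so it has plenty of room to rise.

First, I will treat the RNA with DNase and reverse transcribe equal amounts, including controls without reverse transcriptase. I will confirm that the primers amplify with near-complete efficiency, that *RpL32* is steady across conditions, and that each dsRNA has reduced its target.

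Next, I will average the technical replicates and calculate ΔCt = Ct(*DptA*) − Ct(*RpL32*) for each culture. Subtracting the mean ΔCt of the GFP cultures gives ΔΔCt, and the fold change is 2^(−ΔΔCt). I will run the statistics on ΔCt values, counting each culture as one replicate.

Then I will look at the *pickle* samples. Experience with these readouts varies among labs, so I want to see that our cell stock responds. Depleting Pickle in resting cells should produce a large increase. If it does not, I will troubleshoot before interpreting any flat result.

Finally, I will compare the two phosphatase dsRNAs. If both raise *DptA*, that supports a role in restraining basal Imd output. If neither does, despite good knockdown and a working positive control, I will report no detectable effect on basal *DptA* expression.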